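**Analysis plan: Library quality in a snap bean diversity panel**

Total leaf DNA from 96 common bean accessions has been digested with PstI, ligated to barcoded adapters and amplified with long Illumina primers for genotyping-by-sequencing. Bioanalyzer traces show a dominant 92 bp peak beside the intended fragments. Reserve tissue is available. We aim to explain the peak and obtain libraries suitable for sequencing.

**Working interpretation.** We will record the peak as a probable mitochondrial amplicon. Its length suggests primer dimer, but partially annealed primers could copy plant DNA without ligated adapters. Gel purification alone would leave its competition during PCR untouched.

**Source.** Nuclear, mitochondrial, chloroplast, total and lambda DNA, along with water, will undergo identical preparation. A peak restricted to mitochondrial and total DNA will support our interpretation. One in lambda or water will redirect us to reagents.

**Suppression.** To deplete organelle DNA, frozen young leaf powder will be suspended in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol. We will centrifuge at 200 g for 10 minutes and extract only the pellet. Using primers that anneal at 72°C, PCR will comprise 2 minutes at 95°C, about 24 cycles of 95°C and 72°C for 20 seconds apiece, and 5 minutes at 72°C.

**Acceptance.** Unselected libraries must show a reduced peak and retain their broad distribution. Only then will we pool and gel-select 200 to 500 bp. We will report mispriming as inferred, since these checks do not reveal the product's structure.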